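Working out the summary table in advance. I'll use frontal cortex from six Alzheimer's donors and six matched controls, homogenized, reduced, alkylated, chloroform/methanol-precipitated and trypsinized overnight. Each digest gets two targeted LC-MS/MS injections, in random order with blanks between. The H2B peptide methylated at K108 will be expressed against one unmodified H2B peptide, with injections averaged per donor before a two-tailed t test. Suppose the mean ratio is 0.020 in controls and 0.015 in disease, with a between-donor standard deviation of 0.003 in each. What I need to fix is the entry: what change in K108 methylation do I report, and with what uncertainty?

Targeted LC-MS/MS gives a peak area proportional to the amount of each peptide, with a response factor that differs between peptides. Dividing by an unmodified H2B peptide corrects for how much H2B was recovered and injected. Methylation also hinders trypsin cleavage at that lysine, so the two peptides need not be produced or ionized equally well. A ratio of 0.020 therefore cannot be read as 2% occupancy. However, those factors apply to both groups under the same preparation and cancel in the fold change, which is what the table needs.

Averaging the injections leaves six independent values per group. The difference, disease minus control, is −0.005, and its standard error is 0.003 × √(1/6 + 1/6), or 0.00173. This gives t = 2.89 in magnitude on 10 degrees of freedom, with a two-tailed p of about 0.016. Using the critical value of 2.23, the 95% confidence interval is −0.005 ± 0.0039.

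The disease-to-control ratio is 0.015/0.020, or 0.75. An interval for that ratio should allow for uncertainty in both means, and Fieller's method gives approximately 0.59 to 0.94. The data thus support a decrease, although six donors per group leave its size fairly loose.

The entry will read: "H2B K108 methylation, normalized to an unmodified H2B peptide, was **25% lower in Alzheimer's frontal cortex (95% CI about 6% to 41% lower)**. Ratios were 0.015 ± 0.003 in disease and 0.020 ± 0.003 in controls (mean ± SD, six donors per group), a difference of −0.005 (95% CI −0.0089 to −0.0011; two-tailed p = 0.016)."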